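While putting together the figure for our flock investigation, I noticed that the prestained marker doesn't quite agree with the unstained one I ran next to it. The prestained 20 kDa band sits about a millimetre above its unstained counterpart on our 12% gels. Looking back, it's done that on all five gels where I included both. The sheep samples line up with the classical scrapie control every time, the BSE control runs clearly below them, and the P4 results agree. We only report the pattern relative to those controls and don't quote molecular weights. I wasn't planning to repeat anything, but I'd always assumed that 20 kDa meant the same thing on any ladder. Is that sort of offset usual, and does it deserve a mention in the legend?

Yes, that offset is usual, and there is no need to repeat anything. Prestained proteins carry covalently attached dye, which changes their mass and how they migrate. Their labelled sizes are therefore apparent values, which vary with the product, sometimes the lot, and the gel and buffer system. Unstained standards are the better guide to size, and a consistent millimetre between the two on a 12% gel is unremarkable.

Your conclusion rests on comparisons that don't involve either ladder. The sheep samples migrate with classical scrapie, BSE runs clearly below them, and P4 supports the same reading.

The offset doesn't need a mention in the legend, though the marker you show should be identified. For the figure, I would do the following:

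1. Take the size ticks from one ladder throughout, placing them where its bands actually ran. The prestained one is fine for orientation, while the unstained one is preferable if it is visible on the blot itself.
2. Name that ladder and its supplier in the methods, along with the gel and running buffer.
3. Show both controls on the same blot as the samples, ideally with the P4 panel directly underneath in the same lane order, so readers can make the comparison themselves.

The legend could read: "Positions of prestained markers (nominal kDa) are shown at left. Samples were classified by migration of the unglycosylated band and P4 reactivity relative to classical scrapie and BSE controls on the same gel."

If both ladders are visible in the final image, label each and add "The prestained 20 kDa marker migrates slightly more slowly than its unstained counterpart" to save a reviewer from asking.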